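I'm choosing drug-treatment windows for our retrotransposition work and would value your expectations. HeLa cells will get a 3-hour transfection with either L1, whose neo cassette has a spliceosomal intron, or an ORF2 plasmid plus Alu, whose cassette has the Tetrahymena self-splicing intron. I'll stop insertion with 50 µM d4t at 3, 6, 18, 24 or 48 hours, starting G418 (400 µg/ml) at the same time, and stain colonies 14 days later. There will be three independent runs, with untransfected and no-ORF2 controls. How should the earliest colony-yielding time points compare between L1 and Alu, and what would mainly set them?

Each time point asks whether an insertion had got past its d4t-sensitive step by then, and whether the cell went on to make enough neo protein to survive. Both elements need plasmid entry, ORF2p production and reverse transcription, so any gap has to come from the steps where they differ.

The introns are an obvious candidate, since the Alu cassette splices itself while L1 needs the spliceosome. However, spliceosomal removal generally takes minutes to tens of minutes. Inefficient splicing could reduce L1 yield, but some spliced RNA should appear within hours of transcription starting, so it is unlikely to explain a gap approaching a day.

Starting G418 alongside d4t could also kill cells whose insertions are too recent to protect them. But G418 at this dose kills HeLa over days, leaving time for most completed insertions to be expressed. That loss, like the lag while d4t is phosphorylated, should affect both arms similarly, blurring the absolute times without reversing their order.

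The larger difference is how each RNA becomes ready to insert. L1 is a long Pol II transcript that must be processed, exported, translated and assembled with ORF1p and its own sparingly made ORF2p before reaching the genome. Alu is a Pol III transcript that needs no translation itself and borrows ORF2p from a dedicated expression plasmid.

As rough estimates, I would expect Alu to give its first convincing colonies by 18 hours, possibly with a few at 6, while L1 gives few or none through 24 hours and clear numbers at 48. Both should be essentially blank at 3 hours. The gap should mainly reflect RNA handling, ORF2p supply and assembly of a competent particle, with intron type contributing little, although this design cannot separate those steps. Adding 32 and 72 hours would locate L1's onset better and let you scale for overall efficiency.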